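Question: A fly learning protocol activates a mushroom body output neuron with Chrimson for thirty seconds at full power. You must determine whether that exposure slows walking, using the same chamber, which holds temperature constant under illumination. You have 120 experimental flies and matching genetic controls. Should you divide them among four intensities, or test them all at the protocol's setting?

Model answer: Heating by the lamp could change walking speed, but this chamber holds its temperature.

More interesting is that the second design samples only the top of a range. This misleads when one level is taken to speak for the others, because responses need not increase with input. For unknown reasons, optogenetic effects seen in dim light can vanish or reverse in bright light, so a full-power null could not show that this neuron has no influence on walking.

The question, however, is whether one specified exposure slows the flies. Dimmer light might well slow them or speed them up, and neither finding would change that answer.

Test them all at the protocol's setting. Give both experimental flies and controls the thirty-second exposure, and report the difference in speed, with its confidence interval, as the effect at that irradiance.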